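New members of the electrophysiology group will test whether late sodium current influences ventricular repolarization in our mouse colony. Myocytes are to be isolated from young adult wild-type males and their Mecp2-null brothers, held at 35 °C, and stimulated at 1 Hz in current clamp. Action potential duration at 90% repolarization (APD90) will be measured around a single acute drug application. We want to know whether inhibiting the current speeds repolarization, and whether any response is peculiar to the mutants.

1. Make up eleclazine at a final bath concentration of 10 µM. Do not substitute 30 µM ranolazine, because this choice determines the direction of the result. In these cells eleclazine shortens APD90 and ranolazine prolongs it. Ranolazine looks suitable because it inhibits late sodium current and its best-known off-target, the potassium current IKr, is negligible in adult mice. The prolongation occurs regardless, and it is no evidence that late current is unimportant.

2. Assign cells of both genotypes to drug and to vehicle. Normal myocytes also respond to eleclazine, sometimes by about the same percentage as mutants. Shortening in a mutant cell therefore does not establish an abnormally large current.

3. Obtain a steady baseline, apply the solution, and measure again at a fixed time. Divide the change in APD90 by that cell's baseline and multiply by 100. Judge the result against vehicle cells measured on the same schedule. Percentages allow for different starting durations, and the vehicle group accounts for drift.

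4. Test a second selective late current blocker from an unrelated chemical class. Basal late current may help set normal APD90, but eleclazine could be acting elsewhere. Conclude that the current contributes only when the second compound also shortens APD90.

5. If a project requires ranolazine at a different concentration or rate, run a pilot. The opposing effects are established at 1 Hz and 35–37 °C with the concentrations above, and a lower dose or faster pacing is no guarantee of shortening. Record before and during exposure, with time-matched vehicle. This reveals any prolongation but not its cause.

6. Act on the pilot. If APD90 falls relative to vehicle, retain ranolazine as a shortening control for those conditions, without calling it selective. If APD90 is unchanged, verify late current block and try another blocker, since opposing actions can cancel. If it rises, move to eleclazine.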